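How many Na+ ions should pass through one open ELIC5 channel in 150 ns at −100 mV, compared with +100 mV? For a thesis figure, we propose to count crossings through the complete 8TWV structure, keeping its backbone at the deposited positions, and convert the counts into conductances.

Those restraints also immobilize the extracellular domain, which feeds the pore. For N net crossings in time t, G = Ne/(t|V|), where e is the elementary charge, so missing entries become missing conductance. Deposited ELIC5 gives the correct outward count but about a quarter of the inward count. Longer runs preserve that bias, so the reference structure must change. Relaxing it restores inward conductance and more than halves the outward-to-inward ratio, though outward conductance overshoots. Run about 1 µs without voltage or backbone restraints, then count crossings while restrained to late, still-open snapshots.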